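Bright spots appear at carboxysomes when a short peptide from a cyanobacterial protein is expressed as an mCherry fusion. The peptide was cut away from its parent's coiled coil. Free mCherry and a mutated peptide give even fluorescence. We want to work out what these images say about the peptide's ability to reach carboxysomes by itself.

Equating spots with sufficiency ignores the tag's possible contribution. Spots reflect retention, and two linked weak binders outlast one because either holds while the other rebinds. mCherry can apparently provide that link, although evidence is limited. If retention requires sequence and pairing, controls lacking the sequence stay diffuse regardless of pairing.

Therefore, hold sequence, linker and concentration constant while varying pairing. Compare monomeric superfolder GFP (V206K) with its dimerizing variants (V206A and, separately, N149Y). Monomer spots mean no added dimerizer is needed. Spots with only the dimerizing fusions, given diffuse free tags, mean sufficiency when dimerized.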